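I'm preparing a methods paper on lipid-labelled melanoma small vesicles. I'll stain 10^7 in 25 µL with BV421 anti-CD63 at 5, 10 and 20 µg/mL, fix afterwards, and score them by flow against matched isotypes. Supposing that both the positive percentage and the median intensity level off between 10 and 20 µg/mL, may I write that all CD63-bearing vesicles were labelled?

You would be inferring completeness from the failure of one adjustment to increase a signal. But a labelling reaction can stop responding to probe concentration while still responding to the amount of liquid or the number of particles. Its plateau then lies below what is achievable.

All your tubes share one volume and one input, so they could agree beautifully while understating CD63. Readers would take underlabelled vesicles for a negative population.

In this system, CD63 staining in 25 µL can look saturated and still give only about a quarter of the percentage reached in 100 µL. CD81 and CD9 are indifferent to that change, and the explanation remains open. Steady intensity is no reassurance, as it can stay constant while the percentage shifts.

Repeat your series in 100 µL, and at both volumes add inputs of 5 × 10^6 and 2.5 × 10^6 vesicles. Do likewise for any other marker in the paper. Look for a condition where raising dose, raising volume and lowering input each bring no gain. Even then, write that positivity plateaued within the tested range, because larger volumes and overnight staining might reveal more.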